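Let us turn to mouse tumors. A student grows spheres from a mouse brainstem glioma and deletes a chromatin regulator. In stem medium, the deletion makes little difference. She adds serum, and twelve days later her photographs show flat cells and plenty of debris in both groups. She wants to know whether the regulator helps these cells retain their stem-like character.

She should keep those cultures for at least four to five weeks, returning floating cells at each feed, and then count new spheres. Rare survivors may rebuild them only after the die-off, so groups that match on day twelve can separate completely. She should also analyze spheres and attached cells separately, because attached controls may silence the gene and mimic the deletion. This approach rests on limited work in human H3K27M cells, so she must pilot her mouse controls. If months pass without spheres, the count is uninformative.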